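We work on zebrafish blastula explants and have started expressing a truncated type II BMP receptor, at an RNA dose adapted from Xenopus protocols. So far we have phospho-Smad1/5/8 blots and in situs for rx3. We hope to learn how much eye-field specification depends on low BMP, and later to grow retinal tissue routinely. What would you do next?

Add phospho-Smad2 to your blots. In frog caps, this receptor can strongly inhibit Activin/Nodal signaling while BMP is only partly reduced, and the two losses together promote retina. Your current assays would assign both effects to BMP. Findings differ among labs, and fish may behave differently, so test this directly.

Make a twofold dilution series down from your present dose, with uninjected siblings, in three clutches. Confirm that control phospho-Smad2 is detectable and total Smads are stable. For each pathway, divide the phospho-Smad signal by loading, then by the same ratio in controls. Go no higher than the last dose at which Smad2 activity is indistinguishable from normal variation. Should that dose leave BMP untouched, you have no selective window and need another reagent or a two-pathway interpretation.

Before routine production, compare untreated, receptor-only, SB431542-only and combined explants, establishing the drug concentration in fish. Score both rx3 and retina formation. Do not assume the combination will win, because sustained dual inhibition can repress eye-field genes in adherent human embryonic stem cells.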